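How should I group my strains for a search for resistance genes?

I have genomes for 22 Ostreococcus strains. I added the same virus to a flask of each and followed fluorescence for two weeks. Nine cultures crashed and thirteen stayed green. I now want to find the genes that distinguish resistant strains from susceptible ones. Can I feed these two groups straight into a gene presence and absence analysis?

Best answer: Check the labels first. A strain that stays green in a flask can be cleared by the same virus in soft agarose, so your thirteen may mix different phenotypes. Among less susceptible hosts, liquid might miss about half of plate positives, though evidence is limited.

Retest all 22 both ways, sharing lysate, starter cultures, light and temperature. Spot lysate on cells embedded in 0.15% agarose and read after seven days. Follow parallel flasks for fifteen, because lysis occasionally appears only there. Run your gene search separately for each format, flagging reproducible disagreements as assay-dependent.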